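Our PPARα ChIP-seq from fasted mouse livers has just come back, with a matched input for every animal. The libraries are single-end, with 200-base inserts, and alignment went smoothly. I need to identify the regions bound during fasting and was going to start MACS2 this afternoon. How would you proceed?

Call each liver both with its input and without, keeping `--nomodel --extsize 200 -g mm -q 0.05` identical. Even matched input can yield several times more peaks, probably by setting local background too low.

Then inspect the gained peaks apart from the shared ones. They should stand out from nearby ChIP coverage and carry PPAR response elements more often than matched random regions. Use input if they do, or if it mainly removes artifacts. Otherwise, choose the no-control calls, less any obvious input pileups. The evidence is too thin to justify dropping input unchecked.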